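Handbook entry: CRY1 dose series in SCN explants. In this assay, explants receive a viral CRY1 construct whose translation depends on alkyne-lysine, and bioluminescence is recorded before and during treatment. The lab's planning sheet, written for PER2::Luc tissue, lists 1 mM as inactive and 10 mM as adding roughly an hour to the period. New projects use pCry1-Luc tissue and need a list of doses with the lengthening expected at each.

Most people would copy the sheet and drop 1 mM, but that risks missing a real response.

1. Add 0.7–1 h to each expectation from 1 to 10 mM. pCry1-Luc keeps CRY1's partner PER2 unfused, which may explain its greater sensitivity.
2. Retain 1 mM, because it should now give clear lengthening, approaching an hour.
3. Plan for about two hours at 10 mM, since high-dose effects can double.
4. Pilot both lines with a shared virus batch, because these estimates rest on little evidence.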